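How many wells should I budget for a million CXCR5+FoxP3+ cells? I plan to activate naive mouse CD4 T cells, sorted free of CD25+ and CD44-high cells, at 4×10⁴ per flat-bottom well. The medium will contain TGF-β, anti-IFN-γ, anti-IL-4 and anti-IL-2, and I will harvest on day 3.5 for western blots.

Best answer: Carry-over of existing Tregs is what most people would query, but your naive sort addresses it. Your arithmetic depends more on the decision to remove a signal that restrains one desired marker. If that signal also sustains the other marker, removing it just moves cells into a different unwanted population.

IL-2 has both jobs here. Neutralising it reduces FoxP3 and favours CXCR5+FoxP3− cells, so a budget based on normal yields could leave you short.

Drop the anti-IL-2. TGF-β given at activation induces both markers, and the cells' own IL-2 is compatible with both. Don't substitute extra IL-2, which suppresses CXCR5, or IL-6 and IL-21, which erode culture-induced FoxP3. With just TGF-β and the other two antibodies, expect roughly 40% or more double-positives on day 3.5. Pilot a few 200 µL wells, then divide your million by live cells per well multiplied by the double-positive fraction, allowing for sorting losses. Scale by adding wells, because crowding probably changes IL-2 levels.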